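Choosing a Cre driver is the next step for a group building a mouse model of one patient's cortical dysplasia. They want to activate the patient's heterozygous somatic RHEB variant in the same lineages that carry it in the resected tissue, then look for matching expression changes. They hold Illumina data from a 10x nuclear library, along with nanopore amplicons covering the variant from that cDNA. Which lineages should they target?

Each captured transcript receives a barcode and UMI before amplification. Chimeras or tag errors could then create apparent molecules with valid barcodes, a plausible but untested source of excess mutant calls. Consensus cannot remove an artifact that all its copies share.

It follows that molecules need separate corroboration. Build a strict set whose barcode and UMI pairs also appear in Illumina RHEB reads, and choose lineages from it alone. This loses real molecules, so derive expression changes from barcode-only calls within those lineages. Whether microglia are carriers remains contested, so test DNA before dismissing strict microglial calls.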